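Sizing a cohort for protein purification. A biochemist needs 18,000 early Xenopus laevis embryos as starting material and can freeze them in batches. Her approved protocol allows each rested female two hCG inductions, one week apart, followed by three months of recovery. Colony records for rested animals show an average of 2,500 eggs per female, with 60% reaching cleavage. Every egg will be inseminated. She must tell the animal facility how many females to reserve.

Most people would calculate 1,500 embryos per induction, double it, and reserve six frogs. Doubling is reasonable for eggs, since the second clutch is usually about as large as the first. It is optimistic for embryos, because eggs laid a week later may fertilise less well.

If N is the first egg count and p its cleavage proportion, allow N × p embryos for the first session and N × 0.65 × p for the second. The cohort size is then:

Females = total embryos / (1.65 × N × p).

Each frog here contributes about 2,475 embryos, so the answer rounds up to eight. Six would supply just under 15,000. With no spare eggs to inseminate, the remedy is more females, with the same dishes per female. Further reserves are sensible, as individual clutches sometimes fail.

The multiplier 0.65 is deliberately cautious and less well supported than the constancy of egg number. A laboratory should substitute its own second-to-first cleavage ratio after several cycles, including rested females given the same sperm on the same day as controls.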